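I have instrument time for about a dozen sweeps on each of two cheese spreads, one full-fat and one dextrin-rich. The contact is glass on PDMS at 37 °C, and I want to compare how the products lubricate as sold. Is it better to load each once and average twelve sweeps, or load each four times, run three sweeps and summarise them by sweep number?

The choice turns on whether a portion survives being measured. If it doesn't, repeating the measurement gives an increasingly precise description of something you never meant to study.

Rubbing a spread apparently releases fat from its droplets, leaving a film that reduces subsequent friction. Your full-fat product is likely to be affected more than the dextrin-rich one. Twelve sweeps on one loading would therefore bias them unequally, and would misstate the difference a buyer starts with.

Choose the four loadings. Use a fresh aliquot each time, with the same rest and no running-in once it is loaded. Average the four first sweeps for each product's Stribeck curve, and give their standard deviation. Present the second and third sweeps as separate means, using the drop in peak friction and any narrowing of the peak to judge shear stability.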